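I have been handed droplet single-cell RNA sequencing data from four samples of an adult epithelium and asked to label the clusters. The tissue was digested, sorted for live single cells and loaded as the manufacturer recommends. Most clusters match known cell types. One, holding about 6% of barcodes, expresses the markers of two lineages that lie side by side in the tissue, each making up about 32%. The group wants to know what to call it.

Before choosing a name, I need to know whether each barcode represents one cell. The manufacturer's doublet rate cannot tell me, because it covers only cells that share a droplet by chance. Neighbors held by tight junctions can survive both digestion and sorting, pushing estimated rates to roughly 30%. Finding few epithelial-stromal mixtures would not help either, since the pairs form mainly between attached types.

The overall rate implied here is fAB / (2 × fA × fB), the mixed fraction divided by twice the product of the parent fractions. That is 0.06 / (2 × 0.32 × 0.32), or 29%, so pairs could explain the whole cluster. The formula overshoots with preferential pairing or a large mixed cluster. An extreme answer would make me examine dissociation, ambient RNA and possible real cells.

I will cluster each sample alone, before integration, and score cell cycle so that I keep dividing cells marked by genes such as Mki67. Then I have four questions.

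1. Are UMI and gene counts higher than in both parents?
2. Does the cluster lack markers separating it from both?
3. Do DoubletFinder calls concentrate there, using a 20% expected rate, pN = 0.25 and pK swept per sample?
4. Does it match a synthetic doublet? I will average normalized expression within each parent, average those two profiles, and look for a correlation of at least 0.99 with the cluster's mean. Related cells correlate well anyway, so I will also compare each parent alone.

Four yeses mean I remove it and report putative doublets. I will then merge the cleaned samples and repeat at 10% for rarer pairs, and check agreement with other dissociation protocols and lineage tracing.

Singlet-level counts or distinctive markers mean it stays. These cutoffs are working choices that cannot exclude rare intermediates, but I would want both programs stained within individual cells before claiming one.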